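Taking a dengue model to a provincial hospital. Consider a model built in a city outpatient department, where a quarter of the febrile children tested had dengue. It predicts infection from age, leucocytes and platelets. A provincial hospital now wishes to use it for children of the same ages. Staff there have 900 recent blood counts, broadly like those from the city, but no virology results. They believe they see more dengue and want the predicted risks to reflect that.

The essential step is to measure local prevalence by confirming diagnoses. Expectation-maximisation and confusion-matrix inversion appear to save this expense, but both require blood counts within cases and within non-cases to be distributed identically across sites. Later presentation or a different analyser can break that condition, and a small shift in scores can become a prevalence error several times larger. Averaging the raw predictions sometimes does better, although it is drawn towards the city's figure. Evidence outside Southeast Asian cohorts is thin, so judge any such estimate against confirmed results.

Test a random or consecutive series of eligible children without regard to score. About 400 will give the prevalence π to within five percentage points. Then add ln[π/(1 − π)] − ln[t/(1 − t)] to each child's log-odds, where t is the training prevalence. With t = 0.25 and π = 0.50, this triples the odds.

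Next, compare calibration and deviance before and after in separate confirmed patients, refitting the intercept and slope if needed. Choose the cut-off locally, and remeasure prevalence when the season turns.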